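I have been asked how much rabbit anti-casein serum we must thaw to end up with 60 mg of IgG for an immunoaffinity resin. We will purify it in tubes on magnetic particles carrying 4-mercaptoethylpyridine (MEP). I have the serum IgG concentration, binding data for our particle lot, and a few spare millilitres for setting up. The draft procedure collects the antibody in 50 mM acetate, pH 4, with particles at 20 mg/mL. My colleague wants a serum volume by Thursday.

The volume depends on how much antibody comes back off the particles, which binding data cannot tell me. The draft uses a column eluent, and in a suspension this dense it may release less than a fifth. With 0.5 M acetate at the same pH, I would expect roughly three quarters. That could change my answer about fourfold.

Because MEP elutes by charge repulsion, further acidification looks attractive, but acetate strength and particle concentration can matter more than going below pH 4. Stronger acetate buffers better, and the salt may also loosen binding. Results differ between laboratories, so I will check with the spare serum.

1. I will bind and wash in 50 mM Tris-HCl, pH 8, without added salt, saving every fraction. I will skip water rinses, which may strip antibody.
2. I will prepare 0.5 M total acetate from roughly 0.08 M sodium acetate and 0.42 M acetic acid, adjusted to pH 4.
3. At our intended loading, I will fully resuspend aliquots at 20 mg/mL and mix for ten minutes, running 0.05, 0.1 and 1 M acetate at pH 4 alongside.
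4. Using an IgG-specific assay, I will calculate release as eluted IgG divided by (feed minus unbound minus wash IgG). I will check albumin by SDS-PAGE, since stronger buffer releases more contaminants and inflates total protein.
5. I will choose the weakest buffer giving enough IgG. At 1 M, elution may add no purification, and the product may precipitate after freezing and thawing.
6. If we can accept the dilution, I will elute twice, which should recover around nine tenths with 0.5 M. I will resist cutting the volume to a third, since about half could then stay bound after one step.

The serum volume in mL is then 60 mg divided by the product of serum IgG in mg/mL, fraction retained after washing, fraction released, and recovery through exchange into coupling buffer.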